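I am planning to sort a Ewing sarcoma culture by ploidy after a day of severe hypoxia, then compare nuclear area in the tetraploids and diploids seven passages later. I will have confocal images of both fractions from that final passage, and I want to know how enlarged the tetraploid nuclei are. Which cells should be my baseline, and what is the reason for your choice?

Choose diploids sorted from a never-hypoxic culture and passaged equally. In one Ewing line, exposed diploids begin with ordinary nuclei but develop tetraploid-like enlargement after 6–10 passages in normal oxygen, so they mask the effect you want. Unexposed diploids stay put.

That dependence on exposure is established, but the mechanism is not. Hypoxia might prime later polyploidy, or stray polyploid cells might overgrow the fraction.

Check your line by imaging both ploidies from both cultures at sorting and at passage seven. Once the unexposed diploids prove steady, calculate enlargement against them.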